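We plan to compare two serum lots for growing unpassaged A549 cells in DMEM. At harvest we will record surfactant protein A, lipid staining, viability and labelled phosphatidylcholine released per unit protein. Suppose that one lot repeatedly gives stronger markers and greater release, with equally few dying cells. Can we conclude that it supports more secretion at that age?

Stronger markers can flatter a treatment when later steps go unexamined, much as one moult in a cholesterol-fed, hormone-deficient fly larva can pass for restored development. Old A549 cultures mislead in this way. They stop dividing and accumulate markers amid metabolic decline, although secretion peaks near day 7 and phosphatidylglycerol synthesis is almost gone by day 25.

That error requires a marker to replace the outcome. Here the released phospholipid is itself counted, and equally low death makes leakage a poor explanation for the difference. The conclusion stands. Report each lot's total released counts divided by cell protein, with the variation between replicates, and use the better lot.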